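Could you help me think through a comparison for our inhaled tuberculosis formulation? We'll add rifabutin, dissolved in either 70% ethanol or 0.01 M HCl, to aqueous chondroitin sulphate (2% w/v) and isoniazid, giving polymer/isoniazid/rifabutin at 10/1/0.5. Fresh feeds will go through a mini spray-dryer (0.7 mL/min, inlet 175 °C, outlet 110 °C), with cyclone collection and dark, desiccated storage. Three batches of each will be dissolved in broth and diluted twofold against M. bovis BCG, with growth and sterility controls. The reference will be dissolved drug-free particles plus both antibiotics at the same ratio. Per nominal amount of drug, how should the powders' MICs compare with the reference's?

I'll start with how much loss the assay could see: with twofold dilutions, roughly half the activity must disappear to shift the MIC reliably. Rifabutin is potent enough that it probably sets the endpoint at this ratio, so its fate matters most.

The acid catches my attention because rifampicin hydrolyses in acid to an aldehyde that reacts with isoniazid. Rifabutin, however, lacks that cleavable hydrazone side chain. The dilute HCl is also partly consumed in protonating it, then diluted and buffered by the polymer's carboxylates, and the feed is fresh. I expect little degradation. The alternative solvent, ethanol, evaporates, leaving far too little to inhibit BCG.

Could chondroitin hold either drug back? Its sulphates can bind protonated rifabutin, but extensive dilution into salty broth should release it. Its reducing ends can react with isoniazid, but assuming chains of roughly 20 kDa, there is only about one end per fifteen drug molecules. Neither effect approaches half the dose, and the reference matches any effect of the polymer on growth.

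Then there is loss during drying. Evaporation keeps droplets well below the 175 °C inlet temperature, and although collected powder stays warm during the run, it is dry and below isoniazid's melting point. Neither drug is appreciably volatile. Powder left on the glass or escaping the cyclone mainly lowers yield, since it takes polymer and drugs together. Selectively losing half the rifabutin on tubing or through precipitation should leave conspicuous red-violet deposits. Dark, dry storage limits later damage.

I expect both powders to match the reference's MIC per nominal drug, within one twofold dilution, with no consistent difference between ethanol and HCl. That would show that the combination's activity survives processing, though confirming each drug's content, particularly isoniazid's, would take a chemical assay.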